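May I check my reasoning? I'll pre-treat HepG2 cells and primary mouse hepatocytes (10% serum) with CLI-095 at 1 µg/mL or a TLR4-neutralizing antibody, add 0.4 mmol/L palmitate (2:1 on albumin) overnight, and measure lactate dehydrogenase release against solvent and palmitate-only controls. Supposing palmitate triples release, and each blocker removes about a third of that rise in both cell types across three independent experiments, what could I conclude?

The lactate dehydrogenase (LDH) you measure starts inside the cells, escapes when their membranes fail, and must stay active in the medium until you assay it. A blocker could therefore mimic protection by leaving fewer cells, leaving less enzyme per cell, or inhibiting the released enzyme. Since release would fall from 3 to about 2.3 times control, it would need to remove roughly a fifth of the signal. A small molecule and an antibody are unlikely both to do that in two cell types. Serum LDH adds a common background that cancels when you compare rises, while enzyme retained in still-intact apoptotic cells goes uncounted, so your endpoint is membrane rupture by that time.

Endotoxin carried by the albumin could also supply a TLR4 signal. Provided your solvent control contains the same albumin, endotoxin alone cannot explain the rise. It could sensitize cells to palmitate, but that would change what activates TLR4 without removing the receptor's involvement.

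You could reasonably conclude that TLR4 signalling contributes to palmitate-induced membrane damage in both cell types, with about a third of the rise being preventable by these treatments. Agreement between an intracellular inhibitor and an extracellular antibody makes this persuasive, assuming the antibody recognizes each species' receptor. The remaining two thirds may reflect TLR4-independent lipotoxicity, incomplete blockade or both, and the result does not show that palmitate binds TLR4 directly.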